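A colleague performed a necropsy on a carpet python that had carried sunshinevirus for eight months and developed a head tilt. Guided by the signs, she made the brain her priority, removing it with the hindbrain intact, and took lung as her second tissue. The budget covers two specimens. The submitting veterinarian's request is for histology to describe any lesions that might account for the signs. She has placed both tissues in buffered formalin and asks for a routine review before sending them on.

Her selection is right, and the tissues should go forward as planned.

Following the signs to the brain causes trouble when the aim is to culture sunshinevirus months after infection. Damaged brain often yields no infectious virus by then, so scarce cultures are better spent on a filtered, high-load oral-cloacal swab and on pooled liver and kidney.

Here, however, the veterinarian has asked for histology. Nothing in that examination depends on recovering live virus. The brain is where lesions occur most consistently in these snakes, and it is the organ most likely to explain a head tilt. Lung is a sensible companion because it often contains inclusions. Substituting a swab or an organ homogenate would leave the question unanswered.

She should complete fixation, have both tissues embedded and sectioned, and request routine haematoxylin and eosin staining, making sure that the sections include hindbrain. The pathologist can then describe the nature and distribution of any lesions and relate them to the clinical history.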